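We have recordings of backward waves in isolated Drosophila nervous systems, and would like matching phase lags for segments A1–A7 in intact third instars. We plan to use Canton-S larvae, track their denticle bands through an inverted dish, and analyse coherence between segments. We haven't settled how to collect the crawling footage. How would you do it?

Start from what the analysis consumes. Coherence asks whether two signals keep a steady relationship as they oscillate, so it needs movement that continues for several cycles. An action that appears only in occasional snatches can fill a disk with video and still leave phase poorly determined.

Backward crawling is such an action. Larvae on agarose usually quit after one or two waves, so your intact estimates could be too uncertain to reveal either agreement or disagreement with the isolated preparations.

Tie one filament teased from dental floss around the thorax, and leave it on during filming. This induces bouts of 3–10 backward waves, although why it does so is unknown. The handling needs some practice. Try rinsing and blotting the larva, slipping a loose overhand loop over its head, and tightening it ahead of the first abdominal denticle band until it dents the body. If peristalsis stops, tie a fresh larva more loosely.

After 30 seconds on thin 0.8% agarose, record for 1–2 minutes at 30 frames per second. Choose straight runs of three or more waves, and calculate each segment's coherence with A7. Expect a lag near a tenth of a cycle per segment.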